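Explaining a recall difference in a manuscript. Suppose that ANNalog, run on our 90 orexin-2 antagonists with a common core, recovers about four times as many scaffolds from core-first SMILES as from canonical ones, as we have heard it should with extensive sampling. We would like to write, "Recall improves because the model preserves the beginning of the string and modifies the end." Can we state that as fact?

Your two input sets differ in both core position and randomisation, so the comparison cannot establish that cause. The model may preserve early tokens, or it may simply do better with randomised strings, which outnumber canonical ones in its training. The improvement itself can be reported plainly.

To examine position separately, add randomised core-late inputs. Shuffle atoms with RenumberAtoms, write with canonical=False, and classify strings by where the matched core falls in _smilesAtomOutputOrder. Allow every condition 5,000 multinomial samples per ligand. Compare core retention and mean recall, calculated as distinct known Bemis–Murcko scaffolds recovered over those known, both without the input's own. A tie would mean randomising is sufficient for unforced runs, while a core-first advantage would support a role for position.

You need not resolve this to generate analogues. Continue leading with the core, and force it as the decoder's prefix, which raises recall further from identical inputs.

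In the manuscript, report the gain for "randomised, core-first inputs" and present both explanations as possibilities.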